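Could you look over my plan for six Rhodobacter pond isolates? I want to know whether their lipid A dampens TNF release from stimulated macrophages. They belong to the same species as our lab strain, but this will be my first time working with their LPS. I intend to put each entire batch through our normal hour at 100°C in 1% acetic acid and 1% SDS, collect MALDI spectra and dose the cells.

Using one recipe throughout is customary, but it assumes that relatives cleave alike. That assumption fails in Burkholderia pseudomallei and conceivably does in Rhodobacter, in which case you could discard an isolate as inactive without having tested its free lipid A.

Try your recipe on small portions first, including the lab strain. On silver-stained SDS-PAGE with equal treated and untreated loads, the ladder or intact rough band should vanish. Where it survives, use 2% acid and 2% SDS, then 4% of each if necessary. At each strength, heat at 100°C for about four hours and remove a gel sample every hour.

If you escalate, compare the spectrum with that of an independent preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours. Both methods could do the same harm, so also compare your lab strain under normal and stronger conditions. Look for lost phosphate (80 Da), aminoarabinose (131 Da) or acyl chains, since such damage can alter activity.

Dose the macrophages with material from the mildest treatment that clears each isolate's intact LPS.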